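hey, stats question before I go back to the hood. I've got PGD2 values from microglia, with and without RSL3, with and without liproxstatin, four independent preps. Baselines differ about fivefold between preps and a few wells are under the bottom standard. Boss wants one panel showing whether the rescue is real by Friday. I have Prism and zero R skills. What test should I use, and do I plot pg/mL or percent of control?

Use a repeated-measures two-way ANOVA on log-transformed values, and plot pg/mL on a log axis with one connected line per prep. Logs handle the fivefold baseline spread, while percent of control hides it and magnifies noise in low controls.

Average your technical wells so that n is four, then take logs. In a Prism Grouped table, make vehicle and RSL3 the rows, minus and plus liproxstatin the columns, and preps the subcolumns. Match on both factors and request Šídák comparisons of liproxstatin within each row. Liproxstatin may lower basal PGD2 too, which the vehicle row checks, so the interaction is your test of rescue: is RSL3's fold increase smaller with liproxstatin than without? Antilog that difference and its confidence limits to put a ratio of fold changes on the panel.

For the low wells, rerun them less diluted if you can. Otherwise, enter half the bottom standard, mark affected points with open symbols, and check that the conclusion survives using the bottom standard itself. Don't drop them or enter zero. If vehicle or liproxstatin-only controls are mostly below range, the interaction is unreliable, so use a ratio paired t test on the untransformed values from the two RSL3 groups, and say that basal suppression isn't excluded.

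Skip Wilcoxon, which cannot reach significance with four pairs. If the fold increase shrinks in all four preps but the interval includes no change, tell your boss the rescue is consistent but preliminary.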